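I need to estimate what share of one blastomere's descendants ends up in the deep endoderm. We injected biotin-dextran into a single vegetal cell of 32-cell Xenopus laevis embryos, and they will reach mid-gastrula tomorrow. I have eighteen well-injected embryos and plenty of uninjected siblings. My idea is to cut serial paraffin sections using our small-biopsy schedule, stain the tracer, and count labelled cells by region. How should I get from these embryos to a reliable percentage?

Your percentage depends on keeping the yolky interior on the slide. If it crumbles away, you selectively lose deep endoderm and underestimate its share, however carefully you count.

The main change I would make is to **clear overnight in xylene**. Biopsy schedules keep this step brief to avoid brittleness, yet yolk-rich early Xenopus embryos are reported to section better with prolonged clearing. Slow removal of alcohol from yolk, which would hinder wax entry, is a plausible but unverified explanation.

1. Fix in MEMFA for an hour or more, and hold in 70% ethanol for 24 hours.
2. Give one hour of absolute ethanol followed by one hour of absolute isopropanol.
3. In the evening, transfer to pure xylene for **12–16 hours** at room temperature.
4. Infiltrate in paraffin at 65°C for one hour, embed, and collect 8–10 μm sections in order.
5. Take slides through xylene, absolute ethanol and 70% ethanol, two minutes each, and wash in Tris-buffered saline, pH 7.5.
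6. Apply streptavidin–alkaline phosphatase at 1:5,000 overnight at room temperature. Biotin-dextran remains detectable after the long clearing.
7. Wash, equilibrate in pH 9.5 phosphatase reaction buffer, and develop overnight in 10% BM purple at 4°C in darkness.
8. For each embryo, divide labelled cells in deep endoderm by all labelled cells and multiply by 100. Follow cells through adjacent sections to avoid counting them twice, and record missing tissue as missing, never as unlabelled.

Rehearse the embedding on uninjected siblings while the injected embryos wait in ethanol. The vegetal mass and blastocoel roof should both survive cutting. A soft core points first to inadequate dehydration, clearing or infiltration.

The clearing time is a working range from one group's experience, and the improvement has not been quantified. To check it, process siblings identically except for time in xylene and compare the share of undamaged sections from each.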